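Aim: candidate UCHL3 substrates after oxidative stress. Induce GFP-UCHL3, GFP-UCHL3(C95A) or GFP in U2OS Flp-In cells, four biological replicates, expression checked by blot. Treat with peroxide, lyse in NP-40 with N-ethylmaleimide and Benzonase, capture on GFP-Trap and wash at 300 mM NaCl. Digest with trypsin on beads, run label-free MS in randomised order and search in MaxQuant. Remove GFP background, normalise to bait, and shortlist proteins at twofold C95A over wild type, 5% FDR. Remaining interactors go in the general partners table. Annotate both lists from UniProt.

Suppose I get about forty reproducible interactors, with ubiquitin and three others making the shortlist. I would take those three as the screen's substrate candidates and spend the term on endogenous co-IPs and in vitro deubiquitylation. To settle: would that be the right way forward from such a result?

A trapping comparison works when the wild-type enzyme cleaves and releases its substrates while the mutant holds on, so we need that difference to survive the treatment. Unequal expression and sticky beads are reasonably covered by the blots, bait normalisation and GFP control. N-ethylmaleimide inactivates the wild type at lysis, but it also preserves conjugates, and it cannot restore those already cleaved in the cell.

But is the mutant free to hold substrates? Ubiquitin is on your shortlist, and if it is free ubiquitin, it could be blocking the site. Reasoning only makes that a possibility. There is experimental evidence with UCHL3, though limited, that C95A collects mono- and di-ubiquitin and can lose a substrate that wild type pulls down, probably through such plugging. Your filter may therefore point the wrong way.

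None of your controls would warn you. A plugged mutant can express well, normalise properly and give tight replicates, while GFP only identifies background. After trypsin, free and conjugated ubiquitin yield largely the same peptides, so plugging looks like successful trapping.

I would not restrict the term to those three. Test each bait against GFP separately, at twofold and 5% FDR, and keep hits from either as candidates. Then blot the pulldowns for ubiquitin, retaining 8–17 kDa. If strong mutant-specific bands appear there, take wild-type-only and wild-type-enriched proteins into your assays first.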